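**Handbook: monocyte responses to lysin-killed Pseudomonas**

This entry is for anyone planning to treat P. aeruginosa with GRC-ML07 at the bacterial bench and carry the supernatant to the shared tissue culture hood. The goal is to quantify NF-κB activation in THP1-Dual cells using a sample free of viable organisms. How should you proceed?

1. Leave most of the supernatant unfiltered. At 1 mg/mL lysin, 0.22 µm filtration abolishes its NF-κB activity.
2. Filter the remainder, so you can see any loss under your conditions.
3. Incubate 100 µL of each on Mueller–Hinton agar overnight at 37 °C. Reject batches with colonies, because live bacteria confound the assay.
4. Test both alongside buffer and lysin alone to establish background, and confirm that the monocytes survive.
5. Record the unfiltered value as your result, since filtrate alone can give a false negative.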